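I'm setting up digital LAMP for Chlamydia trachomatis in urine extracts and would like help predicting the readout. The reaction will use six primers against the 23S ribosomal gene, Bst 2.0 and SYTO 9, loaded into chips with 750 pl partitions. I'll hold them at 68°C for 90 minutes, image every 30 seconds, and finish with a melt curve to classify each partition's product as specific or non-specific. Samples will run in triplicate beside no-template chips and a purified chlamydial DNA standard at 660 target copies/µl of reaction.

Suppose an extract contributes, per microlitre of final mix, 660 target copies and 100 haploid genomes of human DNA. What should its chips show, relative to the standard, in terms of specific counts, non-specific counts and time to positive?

I'll start with the loading. At 660 copies/µl, a 750 pl partition receives about 0.5 targets on average, so roughly 39% of partitions contain at least one. LAMP may not start from every molecule, so the observed fraction could be lower. That inefficiency cancels against the standard only if the extract doesn't change it.

The obvious difference is human DNA. One hundred haploid genomes is about 0.33 ng/µl, or 0.075 genome equivalents per partition. Because extracted DNA is fragmented, I expect nearly every partition to hold some, averaging 0.25 pg. Could that tie up reagents or seed false products? Each partition has hundreds of millions of copies of each primer, and this DNA concentration is far below the tens of nanograms per microlitre at which I'd expect appreciable competition. Mispriming is also disfavoured at 68°C, and a chance priming event rarely creates the looped structure needed for exponential growth. Primer-derived products are the likelier source of late positives, and those arise in all the chips.

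I also wonder about carryover from urine or extraction. Enough salt or ethanol would delay amplification in the sample alone. However, a properly washed extract should carry little, and 90 minutes leaves room for a modest delay without losing counts. A shift in the whole time distribution would reveal it, but nothing here makes me expect one.

I therefore predict that the extract will look essentially like the standard. Specific counts should match, at up to about 39% of partitions, with a similar time to positive. Non-specific counts should also be similar, mostly appearing late and separated by their melt profiles. The no-template chips may show somewhat more non-specific positives in absolute terms, because none of their partitions is taken over by the specific reaction, so I'd make that comparison per target-negative partition.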